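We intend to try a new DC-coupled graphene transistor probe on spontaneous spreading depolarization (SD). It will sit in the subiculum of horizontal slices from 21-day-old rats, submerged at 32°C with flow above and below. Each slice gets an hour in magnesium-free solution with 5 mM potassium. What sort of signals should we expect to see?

Most people would worry about filtering away such a slow signal, but your DC coupling preserves it.

I'd look instead at the assumption that the test signal will be there. A treatment known for producing an event may do so only in certain preparations, and a detector given nothing to detect looks just like one that fails.

Your source is submerged rat tissue, so I suspect you'll see burst trains on small DC shifts. You might then conclude that a perfectly good probe attenuates SD.

The subiculum needs checking, but in nearby CA3, species and chamber largely determine what this solution does. Around three quarters of rat slices kept like yours have seizure-like events, and SD is rare or absent even at three weeks. Mouse slices have SD about 80% of the time with two-sided flow, or 20% with one-sided flow. The reason for the species gap is unsettled.

Test the probe in mouse CA3, keeping your chamber and the full hour, with a glass DC electrode beside it. That electrode should show shifts of about −3 mV during SD, giving you a direct comparison. If you must use rats, evoke SD with focal potassium.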